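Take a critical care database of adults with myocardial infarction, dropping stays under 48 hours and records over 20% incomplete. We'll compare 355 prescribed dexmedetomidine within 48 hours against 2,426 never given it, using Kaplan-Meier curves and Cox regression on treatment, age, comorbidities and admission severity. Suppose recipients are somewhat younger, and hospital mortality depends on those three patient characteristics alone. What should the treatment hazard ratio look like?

Since mortality depends only on age, comorbidities and admission severity, any apparent drug effect must come from how patients are selected or compared.

Treatment allocation also sorts patients by age. If recipients were five years younger and the hazard rose roughly 4% per year, age alone would give a crude ratio near 0.8. However, all three determinants of death are in the Cox model, so with reasonable functional forms this confounding is removed.

The exclusions come next. Recipients must survive until their prescription, which could credit them with guaranteed survival time. Here, dropping stays under 48 hours imposes the same guarantee on both groups, and every recipient is classified by then. The completeness filter narrows the population, but would bias the comparison only if retention depended jointly on treatment and outcome, which nothing here suggests.

Finally, the label "never given" omits patients who start after 48 hours, removing some death-free time from the controls. Producing a ratio of 0.8 this way would require losing about a fifth of control follow-up. With 2,426 controls, that means many hundreds of late starters, which is unlikely beside 355 early ones. Retaining any late starters in the comparison group avoids the issue.

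The adjusted hazard ratio should therefore be close to 1, with a confidence interval that usually includes it. The unadjusted Kaplan-Meier curves may favour dexmedetomidine because recipients are younger, but that advantage should disappear on adjustment. The result applies to patients still in care at 48 hours.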